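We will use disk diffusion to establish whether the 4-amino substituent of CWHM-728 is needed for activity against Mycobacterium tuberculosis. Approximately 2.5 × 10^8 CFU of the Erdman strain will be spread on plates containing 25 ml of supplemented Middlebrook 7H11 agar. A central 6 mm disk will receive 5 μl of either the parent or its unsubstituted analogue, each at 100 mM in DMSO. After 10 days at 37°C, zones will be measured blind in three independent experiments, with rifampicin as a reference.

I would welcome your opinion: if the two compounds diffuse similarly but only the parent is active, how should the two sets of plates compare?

I'll start with how much is on each disk. Five microlitres at 100 mM is 0.5 µmol, which would give about 20 µM if spread evenly through 25 ml of agar, with much higher concentrations near the disk early on. A reasonably potent compound should therefore hold back the lawn over a measurable distance, and such a heavy inoculum should give visible growth by ten days.

My one hesitation is the neat DMSO, since it can inhibit mycobacteria at sustained concentrations of several percent and could, in principle, make a zone on both sets of plates. But 5 µl falls to 0.5% once it has spread into just 1 ml of agar, which is roughly the volume within a centimetre of the disk's centre. That takes hours, and the eventual plate-wide concentration is only 0.02%. M. tuberculosis divides about once a day, so the solvent should be harmlessly dilute before the cells have completed even one division. It would take far more DMSO to keep a visible ring clear for ten days. Both disks also receive the same volume, so solvent could not explain a difference between them, and a DMSO-only disk should simply show growth to its edge.

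I therefore expect a clear zone of inhibition around CWHM-728 and a lawn growing up to, or almost up to, the analogue disk, recorded as no zone or 6 mm if the disk is included. Rifampicin should give a clear zone as well. I can't predict the parent's diameter without knowing its potency. Given similar diffusion, that contrast would support the conclusion that the 4-amino substituent is needed for whole-cell activity under these conditions, whether it contributes to target binding, uptake or activation.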